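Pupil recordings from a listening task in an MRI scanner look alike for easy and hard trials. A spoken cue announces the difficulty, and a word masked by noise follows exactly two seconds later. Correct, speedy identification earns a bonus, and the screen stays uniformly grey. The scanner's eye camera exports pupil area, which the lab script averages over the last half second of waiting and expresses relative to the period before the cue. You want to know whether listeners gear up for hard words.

**Likely cause.** Similar averages do not establish similar preparation. Listeners may gear up only just before the word, leaving the slow pupil too little time to accumulate a size difference. Referring everything to a baseline two seconds old probably adds drift too.

**Remedy.** Measure how fast the pupil grows. Remove blinks, align to word onset, and take samples from about −700 to +300 ms. The samples after onset still mainly reflect preparation, because the cognitive response to the word takes around 400 ms to show. Settle the start from the final upturn of the trace pooled across difficulties, before viewing any contrast. For each listener's easy and hard averages, divide the covariance of area and time in seconds by the variance of time. Compare these slopes in a paired analysis. A steeper climb suggests more preparation.

**Verification.** The window is only a lightly tested starting point, so confirm that the rise is nearly straight and that nudging either edge leaves the effect's direction intact. See whether steeper climbs go with faster identification, and report mean area alongside them.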